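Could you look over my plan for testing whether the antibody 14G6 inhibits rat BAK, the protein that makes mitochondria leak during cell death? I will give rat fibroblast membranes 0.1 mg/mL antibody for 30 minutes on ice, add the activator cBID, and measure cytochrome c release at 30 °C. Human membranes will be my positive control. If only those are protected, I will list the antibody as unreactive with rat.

Add a matched pre-incubation at 30 °C. In fibroblast membranes, ice lets 14G6 block human BAK, but efficient blocking of mouse BAK takes warmth. Rat is an open question, and if it resembles mouse, you would get a false negative despite a working human control.

Keep dose and time equal, then add cBID and assay everything together. At each temperature, include human membranes and tubes lacking antibody, cBID or both, and score against that temperature's antibody-free release. If warming alone causes release, shorten or cool it. If neither condition blocks, try more time, then more antibody, and measure binding. If warm blocks clearly better, adopt it and report the temperature.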